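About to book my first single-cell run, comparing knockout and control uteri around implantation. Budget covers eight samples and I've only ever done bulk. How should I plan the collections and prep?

I'd run four knockouts and four littermate controls at one time point, one mouse per sample. Day 4 morning (plug is day 1) is best for a receptivity defect, because later differences may just reflect failed implantation. Choose day 5 sites if attachment is normal.

1. Mate to wild-type males and collect at a fixed hour. Flush one horn to confirm blastocysts, and keep a piece for histology.
2. Practice twice on spare mice. Slit the horns, loosen epithelium with dispase and pancreatin, finish the sheets in TrypLE, and digest the remainder in 1 mg/ml collagenase with DNase for about 30 minutes at 37°C.
3. Recombine consistently, filter at 40 µm and keep cold in PBS with 0.04% BSA. Aim for over 85% viability and about 1,000 cells/µl.
4. Target 8,000 cells per sample and 30,000 reads per cell, loading within 30 minutes.
5. Include both genotypes in every batch, and analyze by pseudobulk per cell type, using DESeq2 or edgeR as you would for bulk.

Plugs rarely arrive on schedule, so ask the core about fixed-cell kits such as 10x Flex, which let you bank samples and run them together. Frozen nuclei are the fallback if viability stays poor. In your practice preps, check EpCAM by flow, since epithelium is easily lost.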